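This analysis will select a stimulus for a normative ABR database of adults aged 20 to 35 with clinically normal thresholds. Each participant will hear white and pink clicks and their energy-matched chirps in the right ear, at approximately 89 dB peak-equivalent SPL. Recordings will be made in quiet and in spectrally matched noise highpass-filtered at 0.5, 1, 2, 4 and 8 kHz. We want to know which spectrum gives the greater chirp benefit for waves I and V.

Benefit will be estimated from recorded chirp responses, because realigned click responses assume that no region loses amplitude. We hypothesize that chirps reduce basal contributions by desynchronizing on-frequency excitation from excitation spreading from lower frequencies. Pink spectra should enlarge this reduction while leaving percentage apical gain similar. We therefore predict greater benefit with white for both waves, and little or no wave-I benefit with pink.

For each stimulus, successive masking conditions will be subtracted to derive bands. Click and chirp waveforms will be aligned within bands, and absolute amplitude will be integrated over 2–5 ms for wave I and 5–9 ms for wave V, adjusted to observed latencies. The outcome will be 100 × (chirp − click)/click, with confidence intervals from resampling participants.

The primary contrast will be pink versus white in the basal bands. Reliably negative values will count against pure synchronization. We will confirm that the band pattern explains the broadband benefit before selecting a stimulus. Existing support is limited and the mechanism is indirect, so conclusions will not extend to near-threshold levels or impaired ears.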